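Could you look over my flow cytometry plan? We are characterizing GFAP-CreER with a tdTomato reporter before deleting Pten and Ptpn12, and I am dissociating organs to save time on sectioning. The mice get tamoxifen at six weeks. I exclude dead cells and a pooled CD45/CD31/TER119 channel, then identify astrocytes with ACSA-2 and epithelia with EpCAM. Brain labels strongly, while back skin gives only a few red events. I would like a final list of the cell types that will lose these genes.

The most important change is to give CD31 its own channel, because you currently discard endothelium before looking at the reporter. GFAP-CreER can recombine in a small fraction of skin endothelial cells. With a permissive gene combination, that can give almost every mouse angiosarcoma, even though Pten/Trp53 deletion leaves the skin free of vascular lesions. Losing Ptpn12 with Pten can also produce these tumors.

1. Induce reporter mice on your experimental schedule. Include uninduced controls for leakiness and Cre-negative controls for gating.
2. Keep your organ survey, and add head, extremity and perianal skin, where these tumors tend to arise, plus mediastinum. Process sites separately and fix a piece of each, even if it looks unlabeled.
3. Check that your digestion preserves CD31. In every tissue, gate live, single, CD45-negative, CD31-positive cells first, and only then examine tdTomato.
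4. Divide double-positive events by endothelial events at each site. Zero among N gives a 95% upper bound of roughly 3/N, so you need about 3,000 endothelial cells to exclude 0.1%. Use several mice, since labeling can cluster.
5. Confirm the result in sections, because a red glial fragment stuck to an endothelial cell can fool the cytometer. Locate vessels by CD31, take confocal stacks with nuclear ERG, and use PROX1 to distinguish lymphatics.
6. If endothelium is labeled, co-stain CD31 with Cre to test for current expression. Inspect aging mice for dark skin lesions, which could force euthanasia before brain tumors develop.
7. Examine any vascular tumor by histology and confirm recombined alleles by PCR. A malignant, CD31-positive, PROX1-negative tumor supports angiosarcoma. Test its origin by deleting the same genes with Tie2-CreER.

This behavior is known from one line on a mainly FVB background, so rely on your own counts. Labeling would establish a risk without predicting tumors.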